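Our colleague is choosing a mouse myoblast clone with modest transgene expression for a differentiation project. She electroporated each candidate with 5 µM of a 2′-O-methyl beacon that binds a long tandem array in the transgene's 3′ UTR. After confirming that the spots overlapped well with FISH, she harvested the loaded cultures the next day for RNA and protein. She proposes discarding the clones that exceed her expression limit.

She should keep those clones for now. At 5 µM, the beacon itself may have raised transgene mRNA and protein. FISH overlap cannot reveal this, because FISH labels the additional transcripts too. Susceptibility varies by line, so these myoblasts need testing. She should titrate down to 0.05 µM and find where the share of FISH spots detected levels off, probably near 0.4-0.8 µM. Separately, she should compare 24-hour RT-qPCR and flow cytometry readings with probe-free electroporations. The clones can then be judged at the smallest plateau dose that shifts neither reading.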